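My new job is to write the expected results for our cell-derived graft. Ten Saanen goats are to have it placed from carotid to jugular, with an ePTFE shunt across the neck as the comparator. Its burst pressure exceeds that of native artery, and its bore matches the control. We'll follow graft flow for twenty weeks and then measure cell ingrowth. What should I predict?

People will ask about rupture on unclamping, but the burst pressure answers that. I'm more struck that the experiment occupies both members of a pair doing one essential job. Ordinarily, gradual damage on one side goes unnoticed because the other absorbs the work. If both decline together, the first serious trouble may appear in the organ they serve, where nobody is measuring.

For us the pair is the jugulars and the organ is the brain. It's tempting to think of the comparator as the safe side, but ePTFE also provokes neointimal growth at the venous end. So I can't promise ten pairs of twenty-week specimens. We may lose the goats with the most aggressive response, and then describe healing from the mild cases.

My prediction is that, as designed, some goats may narrow both outflows by about week four and need euthanasia for brain edema. I can't give a trustworthy rate, since the evidence is thin and other groups' outcomes are mixed. We'll have to check for ourselves.

I'll recommend one randomized graft per goat, an untouched opposite jugular, and enough extra animals for an unpaired comparison. If the team must keep both sides, a small cohort should pass four weeks first, under agreed neurological endpoints. Either way, I'm adding weekly imaging of both veins and a brain examination after any early death. Two narrowing veins will mean calling the vet promptly, without waiting for flow to fall.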